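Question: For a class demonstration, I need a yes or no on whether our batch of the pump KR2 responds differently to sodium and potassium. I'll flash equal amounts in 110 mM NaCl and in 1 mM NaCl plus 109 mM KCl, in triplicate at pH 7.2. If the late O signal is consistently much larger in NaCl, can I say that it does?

Best answer: Your comparison salt might produce some signal itself. That causes trouble when a reference is treated as zero, because its activity gets deducted from the effect.

KR2 can pump potassium weakly, probably adding a small O signal that gets mistaken for the work of residual sodium or protons. Labs differ on this, so anyone assigning that remainder should check it against potassium-free buffer with equal sodium.

You, however, are asking only whether the two salts give different responses. Any potassium signal belongs in that comparison, and would narrow the gap you describe without being able to create it.

So yes, use your two buffers as planned. Tell the class that this batch accumulates more O in sodium. Keep the claim about the spectrum, since O amplitude alone neither measures transport nor identifies proton pumping.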